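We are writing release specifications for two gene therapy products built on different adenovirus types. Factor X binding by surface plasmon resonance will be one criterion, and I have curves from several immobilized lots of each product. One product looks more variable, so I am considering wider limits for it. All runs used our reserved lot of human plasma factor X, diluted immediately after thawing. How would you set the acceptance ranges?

Hold off on the limits until you have ruled out the reagent. Plasma-derived FX can include enough active factor Xa to upset measurements on one adenovirus type while another looks fine. Wider limits could then enshrine an artifact and let poor lots pass.

Write this preparation into both assays. Bring thawed FX to 125 µM GGACK, an irreversible Xa inhibitor, and hold it on ice for 30 minutes. Dialyze away the excess at 4°C in 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4. Then determine the concentration again and require a negative chromogenic Xa test.

Retest retained lots on unused chips, because the earlier surfaces may be permanently damaged. Derive each product's range from those results, using only curves that fit properly.

Support for this precaution is observational, and Xa may not explain your scatter. Find out by testing a mock-treated aliquot on separate fresh surfaces. If variability remains, investigate aggregation and mass transport before blaming manufacturing.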